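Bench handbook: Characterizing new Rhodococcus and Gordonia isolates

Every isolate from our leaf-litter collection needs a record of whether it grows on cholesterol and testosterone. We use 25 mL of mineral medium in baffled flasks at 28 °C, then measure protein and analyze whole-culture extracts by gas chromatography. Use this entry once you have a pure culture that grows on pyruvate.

Most people first add steroid powder alone, which can miss real degraders.

1. Check tolerance of 1% methyl-β-cyclodextrin and, separately, 0.1% tyloxapol on pyruvate, because inhibition would mimic a negative.
2. Test 1 mM steroid with each carrier and with neither, because isolates differ in which works.
3. Repeat all three for the second steroid, because neither solubility nor the first result predicts its needs.
4. Include matching steroid-free and uninoculated flasks to reveal background growth and losses.
5. Withhold negatives until all three conditions fail, since one reproducible success establishes use.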